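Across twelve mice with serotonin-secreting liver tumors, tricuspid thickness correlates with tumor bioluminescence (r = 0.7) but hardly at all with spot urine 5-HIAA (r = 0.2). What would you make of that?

I'd suspect that spot urine 5-HIAA is a poor measure of cumulative serotonin exposure. In mice with these tumors, 5-HIAA can stay near control levels despite valve remodeling, and valves thicken over weeks, which tumor burden may reflect better. Also, twelve mice give wide 95% intervals (roughly 0.2 to 0.9 and -0.4 to 0.7), so those correlations may not truly differ.

1. Plot both relationships and recalculate without each mouse in turn, since one animal could drive either.
2. Measure serotonin itself, ideally in 24-hour urine, as log(serotonin/creatinine). It may not outperform 5-HIAA in every model, so check both against controls and thickness.
3. Normalize 5-HIAA to creatinine and, if you have serial samples, use the area under the curve. Next time, pool three timed collections weekly.
4. Measure terminal platelet-poor plasma serotonin, though peripheral blood may understate what the valve encounters.

If burden still predicts thickness better, consider other tumor products, such as TGF-beta or tachykinins. A telotristat arm with comparable tumor burden would test serotonin's role directly.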